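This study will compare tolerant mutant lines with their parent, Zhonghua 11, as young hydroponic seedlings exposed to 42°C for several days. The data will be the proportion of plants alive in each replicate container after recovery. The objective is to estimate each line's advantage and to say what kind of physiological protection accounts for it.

Humidity will be treated as part of the stress. Shoots dehydrate in this assay although roots are immersed, and saturated air both raises parental survival and reduces a water-conserving mutant's advantage. An estimate from one humidity therefore cannot identify the protection involved.

Every genotype will receive three-day and four-day exposures at 65% and 100% relative humidity, with solution replenished daily. Survival will be scored after ten days of recovery. For each humidity and duration, we will calculate mutant survival minus parent survival, then compare these differences between humidities. Durations that leave both lines near full survival will be extended before interpretation. Leaf and solution temperature logs will distinguish drying from unequal heating.

Leaves sampled through 36 hours will be weighed fresh (F), after overnight soaking (T), and dry (D), giving relative water content as 100 × (F − D)/(T − D).

A lead that shrinks at saturation, together with better hydration at 65%, will be attributed partly to water retention. Any lead persisting at saturation will be followed up for additional mechanisms.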